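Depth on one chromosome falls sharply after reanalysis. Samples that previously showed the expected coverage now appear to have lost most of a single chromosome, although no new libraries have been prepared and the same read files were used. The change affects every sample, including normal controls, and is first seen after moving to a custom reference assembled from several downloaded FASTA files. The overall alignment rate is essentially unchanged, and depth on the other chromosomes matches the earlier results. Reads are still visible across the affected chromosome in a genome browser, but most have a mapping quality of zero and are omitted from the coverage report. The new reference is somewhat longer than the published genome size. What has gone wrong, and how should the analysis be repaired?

Your custom reference almost certainly contains that chromosome twice, probably under different names from two of the FASTA files. Reads match both copies equally well, so the aligner gives them a mapping quality of zero and the coverage tool discards them. This also explains the longer reference and unchanged alignment rate.

To confirm and repair it:

- Run samtools faidx and compare sequence names and lengths with the old reference. The excess should be about the length of the affected chromosome. Matching checksums from samtools dict will identify exact duplicates.
- If nothing matches, align the chromosome against the new reference with minimap2. The extra copy may be another version, separate scaffolds or alternate haplotypes.
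- Rebuild from one release of the primary assembly, adding only the custom sequences you need. If the chromosome is Y, use an analysis set with its pseudoautosomal regions masked.
- Regenerate all indexes and the sequence dictionary, then realign one control and check that depth and mapping quality recover.
- Realign every sample and repeat the downstream analyses, including variant and copy number calling.

Don't just lower the mapping quality filter or drop the extra contig from the BAM files, because the reads would still be split between copies or lost. If you need results meanwhile, use the earlier alignments.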